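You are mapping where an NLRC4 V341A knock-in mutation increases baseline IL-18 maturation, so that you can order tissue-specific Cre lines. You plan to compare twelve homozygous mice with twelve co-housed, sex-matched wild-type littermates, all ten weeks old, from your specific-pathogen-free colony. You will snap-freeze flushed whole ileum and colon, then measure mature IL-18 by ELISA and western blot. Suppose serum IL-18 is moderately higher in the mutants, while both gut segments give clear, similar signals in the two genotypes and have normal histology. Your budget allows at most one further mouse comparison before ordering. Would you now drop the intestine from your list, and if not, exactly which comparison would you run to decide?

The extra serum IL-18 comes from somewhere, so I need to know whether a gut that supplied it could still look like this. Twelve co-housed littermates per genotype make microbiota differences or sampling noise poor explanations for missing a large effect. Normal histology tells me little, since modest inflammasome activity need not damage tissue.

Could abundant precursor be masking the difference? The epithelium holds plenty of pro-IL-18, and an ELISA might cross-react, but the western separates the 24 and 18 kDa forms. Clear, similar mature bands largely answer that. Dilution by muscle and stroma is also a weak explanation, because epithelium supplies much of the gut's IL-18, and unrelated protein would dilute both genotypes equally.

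The colony is specific-pathogen-free, which means every mouse still carries gut commensals. Are they why my wild types already have a clear mature band? Microbes induce intestinal IL-18, and matching them between genotypes leaves that stimulus in place. A mildly overactive NLRC4 could add too little to stand out against it. Purified epithelium or explants would come from the same stimulated gut, and antibiotics deplete incompletely, so the clean test is to raise both genotypes without microbes.

Logic takes me only that far, since removing bacteria could silence the mutant too. That it tends not to is an empirical matter, and the evidence is thin: germ-free wild types have very little intestinal IL-18, whereas V341A mice can keep producing the cleaved form. Blotting germ-free and colonized samples together would show whether this line does likewise. Rederivation takes months, but the serum excess justifies it.

I would keep the intestine, because microbial masking is a real risk. My one comparison would be mature IL-18, by ELISA and western, in whole ileum and colon from germ-free mutants and germ-free wild-type littermates, alongside SPF groups. More cleaved IL-18 in the mutants would support ordering Villin-Cre.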